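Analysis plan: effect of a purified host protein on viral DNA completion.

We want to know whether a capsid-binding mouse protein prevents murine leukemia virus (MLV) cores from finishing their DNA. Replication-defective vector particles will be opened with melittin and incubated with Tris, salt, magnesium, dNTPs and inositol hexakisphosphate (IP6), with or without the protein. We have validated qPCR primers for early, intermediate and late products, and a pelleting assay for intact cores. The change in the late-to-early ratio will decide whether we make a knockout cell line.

The reaction must also contain millimolar ribonucleoside triphosphates (rNTPs). With IP6 and dNTPs alone, yield is poor and products of about 1.5 kb nearly vanish. The untreated control would have little late DNA to lose, so an inhibitory protein could look inert.

1. Prepare a 2x mix from neutralized nucleotide stocks, with 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. Include 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. The mix works with nucleotides exceeding magnesium, so do not correct for chelation without testing.

2. Digest carryover plasmid in the particles with DNase, then inactivate the enzyme.

3. Combine 10 µL of mix, 8 µL of particles and 2 µL of water. For the comparison, replace the water with protein or its matched buffer.

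4. Incubate at 37 °C for 10 hours. Extend this only after a time course, since early and intermediate products can peak and then decline.

5. Column-purify the DNA, quantify all three stages, and confirm long products by endpoint PCR.

6. In parallel, omit rNTPs, IP6, melittin and dNTPs one at a time, and add AZT triphosphate to another tube. Each should lower the signal markedly.

7. Once these controls pass, divide the late-to-early ratio with protein by the ratio with buffer. Values reproducibly below one suggest impaired completion.

Any optimization will follow DNA yield, because the pelleting assay does not predict activity. ATP or CTP alone at a final 6.7 mM can replace the rNTP mixture, whereas GTP, UTP and excess IP6 preserve cores without restoring full synthesis.

The mechanism is unknown, and the evidence comes from one MLV buffer system. The tube lacking rNTPs will show whether the requirement holds in ours.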